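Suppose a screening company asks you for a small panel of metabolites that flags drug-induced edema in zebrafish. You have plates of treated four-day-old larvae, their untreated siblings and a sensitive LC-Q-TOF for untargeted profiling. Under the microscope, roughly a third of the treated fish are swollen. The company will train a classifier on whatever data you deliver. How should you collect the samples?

Put one larva in each tube, and record its appearance first. Your classifier must distinguish swollen fish from unaffected fish given the same drug, and a mixed pool erases that contrast. You may sacrifice no coverage, because a lone larva extracted in 500 µL of 80% isopropanol can match ten in features that survive filtering. Save pooling for your technical reference. Not every lab finds this, so test one, two and ten larvae on your instrument, and combine animals only if singles clearly miss what you need.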